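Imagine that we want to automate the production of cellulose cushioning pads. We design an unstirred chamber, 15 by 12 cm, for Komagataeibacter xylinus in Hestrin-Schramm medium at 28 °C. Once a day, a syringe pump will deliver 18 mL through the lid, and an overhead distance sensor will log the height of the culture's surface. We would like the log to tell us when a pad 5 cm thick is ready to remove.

Think about what that sensor sees. It reports where the top is, and it says nothing about whether the material underneath is joined together. Now divide 18 mL by 180 square centimetres. The pump adds a depth of 1 mm, which sounds harmless, but in this culture that much each day submerges a floating pellicle. Your graph could climb beautifully while the chamber fills with separate sheets.

So the design needs one more part, a fixed mesh that prevents the first pellicle from sinking. With that in place, the identical dose gives a cohesive slab.

First, select stainless steel mesh whose openings are about 1 mm. Why not finer? At 0.18 mm, the pellicle just lies on top without attaching. Why not coarser? At 2 mm, it becomes so embedded that removal is difficult and wastes more of your pad. At 1 mm, you get ingrowth with an easier release. Don't conclude that ingrowth is essential to making one slab, though, because merely propping up the pellicle might do.

Second, and above all, fasten the sterile mesh exactly where the inoculated medium meets the air, before there is any pellicle. It stays at that height until harvest.

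Third, keep the pump off until the first pellicle has formed in the mesh. Then start your daily 18 mL from above.

Fourth, give it time and space. You gain slightly less than a millimetre a day, so 5 cm takes about two months. Mount the outlet and sensor well clear of the final surface, and measure height from the mesh.

Finally, open the chamber, peel the pad away, and confirm its thickness with callipers.

We can keep both the pump and the sensor, then, and we build the chamber with 1 mm mesh fixed at the fill line.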